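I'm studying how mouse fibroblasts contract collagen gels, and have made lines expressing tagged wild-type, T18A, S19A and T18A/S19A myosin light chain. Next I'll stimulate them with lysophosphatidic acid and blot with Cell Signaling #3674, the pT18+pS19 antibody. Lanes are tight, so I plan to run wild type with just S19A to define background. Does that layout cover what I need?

Use T18A/S19A to define background. On blots, #3674 also picks up S19A phosphorylated solely at T18, so subtracting that lane could remove real signal. Anticipate bands from wild type and S19A, with T18A and the double mutant blank. Clean specificity in native lysates or stained cells does not carry over to mutant blots.

The evidence comes from pig endothelial cells, and your stimulus may drive T18 phosphorylation differently. Run all four lines once on a Phos-tag gel, and check that any S19A signal matches the one-phosphate position of identically tagged wild type.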